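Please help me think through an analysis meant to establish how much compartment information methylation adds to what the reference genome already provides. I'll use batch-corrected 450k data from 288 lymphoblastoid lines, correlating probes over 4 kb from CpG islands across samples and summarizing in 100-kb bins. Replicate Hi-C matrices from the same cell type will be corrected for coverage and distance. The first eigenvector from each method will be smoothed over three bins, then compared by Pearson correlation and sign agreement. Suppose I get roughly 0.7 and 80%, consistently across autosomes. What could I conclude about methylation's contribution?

Comparing eigenvectors works well for asking whether two assays recover the same pattern, as with Hi-C replicates. There, it doesn't matter why they agree. Your question requires something more, namely that the agreement exceeds what the reference sequence would give you, and nothing in this analysis measures that baseline.

The main risk is shared dependence on base composition. The A compartment tends to be GC-rich and gene-rich, while B is relatively AT-rich. Methylation behavior and 450k probe placement also vary with sequence context. Excluding probes near islands removes a local influence but leaves the broad GC domains intact. Likewise, correcting Hi-C for coverage and distance leaves the real tendency of compositionally similar regions to contact each other.

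This effect is large enough to matter. As an illustration, if each eigenvector correlated with GC at 0.8, that alone would produce a correlation of 0.64 between them with unrelated residuals. At 0.6 each, it would produce only 0.36, leaving considerable room for methylation. Both are plausible, and your result cannot distinguish them. Consistency across autosomes doesn't help because the sequence relationship recurs on each. Nor is sign agreement independent evidence, since two centered, roughly normal tracks correlated at 0.7 already agree in sign about 75% of the time.

You could conclude that methylation correlations recover much of the Hi-C compartment pattern, but the amount they add to the genome remains undetermined and could be small. Build a baseline from GC content, CpG density, gene density and repeats, using identical bins and smoothing. Then compare its prediction of Hi-C with and without the methylation eigenvector on held-out chromosomes, using Hi-C replicate agreement as an approximate ceiling. The gain in explained variance and sign accuracy is the contribution you want, and bins where sequence predicts the wrong compartment will show it most clearly.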